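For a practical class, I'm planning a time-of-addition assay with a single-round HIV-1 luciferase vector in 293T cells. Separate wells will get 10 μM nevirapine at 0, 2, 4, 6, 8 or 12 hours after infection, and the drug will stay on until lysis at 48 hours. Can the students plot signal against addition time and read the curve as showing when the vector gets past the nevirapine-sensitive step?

A hasty answer would tell you to shift the curve to allow for slow recovery from nevirapine, and that would put an error into a sound time axis.

The concern belongs to experiments that take the drug away. When 293T cells carrying a VSV-G-pseudotyped HIV-1 vector spend 4 hours in 10 μM nevirapine, cDNA synthesis remains suppressed after a medium exchange, although binding is reversible. Anyone using that exchange as a starting signal needs to check recovery by qPCR first.

Your wells keep their drug until lysis, so nothing in your interpretation depends on synthesis starting again. Particles that have passed the sensitive step when the drug arrives can go on to produce luciferase, while the others remain inhibited.

Have the students subtract the background from uninfected wells, divide by the signal from vehicle-treated infected wells, and plot that fraction against addition time. The midpoint of the rise estimates when half of the successful particles have passed the sensitive step. Run the class as planned and read the curve in the usual way.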